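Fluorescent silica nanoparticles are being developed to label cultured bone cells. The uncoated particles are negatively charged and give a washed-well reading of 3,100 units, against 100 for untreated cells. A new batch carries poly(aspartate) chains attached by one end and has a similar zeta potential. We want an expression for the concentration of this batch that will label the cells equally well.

Measure the coated particles against uncoated ones before choosing a concentration, because charge does not determine how well they bind.

Below saturation, fluorescence is background A plus the product of brightness b, dose D and an association coefficient k:

S = A + bkD.

Marking coated values with primes and solving for each coefficient gives

r = k′/k = [(S′ − A)/(b′D′)] / [(S − A)/(bD)].

At equal brightness and dose, S′ = A + r(S − A), here 100 + 3,000r. Equal labelling therefore needs D′ = D/r.

Since uncoated particles already bind, r can fall below one. On liposomes, dense end-grafted poly(L-glutamate) gives roughly 0.1, probably through brush shielding, whereas adsorbing it over a polycation gives roughly 10. Yet anchored hyaluronan can push r above one in CD44-rich liver cancer cells. The tenfold values rest on one ovarian cancer line and cannot be assumed for silica.

Test coated particles at 1, 3, 10 and 20 times the uncoated dose, calculate r where the response is linear, and interpolate. Confirm acceptable viability and wash background. A low plateau calls for another surface.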